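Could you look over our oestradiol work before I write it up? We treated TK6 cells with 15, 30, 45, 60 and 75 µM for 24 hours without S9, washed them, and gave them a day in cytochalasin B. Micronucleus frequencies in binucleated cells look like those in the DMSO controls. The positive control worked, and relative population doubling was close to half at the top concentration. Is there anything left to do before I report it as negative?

Add an arm that keeps oestradiol on the cells for 48 hours, followed by washout and 23 hours in cytochalasin B at 4.5 µg/mL. One day of treatment can miss this hormone even at the toxicity you reached, and your recovery day does not replace a second day of contact. Possibly the delayed cells must pass through mitosis while it is still present.

Run 4-hour and 23-hour treatments alongside, with the same recovery and their own controls. Keep roughly 75 µM as your starting ceiling in both longer arms, since the extra day adds little toxicity, but space the concentrations more closely. Confirm about 50% relative population doubling in flasks without cytochalasin B. Dilute before any culture reaches a million cells/mL, and correct your counts accordingly.

A significant, concentration-related increase outside your historical limits at acceptable toxicity is positive, even in the longest arm only. A negative requires all three arms to be valid and negative. Support for this schedule is narrow, so compare the arms yourself, ideally in three independent runs.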